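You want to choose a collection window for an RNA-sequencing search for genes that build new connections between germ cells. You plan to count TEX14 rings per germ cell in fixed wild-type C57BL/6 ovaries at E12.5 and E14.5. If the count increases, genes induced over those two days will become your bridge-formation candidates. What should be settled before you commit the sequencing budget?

**Symptom to expect.** The TEX14 count will nearly double, making this look like a period of bridge construction.

**Source of the trouble.** TEX14 is present on roughly half of RacGAP-positive rings at E12.5 and roughly nine in ten at E14.5. RacGAP rings per germ cell do not increase. Selecting genes because they follow the TEX14 curve therefore assumes a gain in connections that the curve cannot establish. Accepting only double-positive rings also discards half the early count.

**Procedure.**

1. Stain both ages together for RacGAP, TEX14 and VASA, which identifies germ cells.
2. Acquire stacks with 0.5 µm z-steps, keeping the settings fixed.
3. Select three optical sections 10 µm apart. Record germ cells, RacGAP-positive rings and TEX14-positive rings as separate totals.
4. Exclude rings that do not lie between germ cells. Decide beforehand how to score patchy TEX14, and apply that decision throughout.
5. Divide each ring total by the germ-cell total. Also divide double-positive rings by all RacGAP rings to obtain the labeled share.
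6. Plot the two counts together, with the share beneath them.

**If the shares are unexpected.** Values far from half and 90% call for a check of staining and embryo staging. Faint RacGAP can conceal the rings that lack TEX14 and make the markers seem to agree.

**If the counts diverge as expected.** RacGAP-only rings might be bridges that acquire TEX14 later, in which case the rise reflects maturation. They might instead be short-lived midbodies from cell division, in which case lasting connections could really be increasing. The co-stain does not distinguish these possibilities, and its counts have not been tested against a direct measure of connectivity.

**Action.** If you sequence this window, describe the hits as genes that change while TEX14 labeling increases. Reserve the term "bridge-formation gene" for candidates supported by separate functional evidence.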